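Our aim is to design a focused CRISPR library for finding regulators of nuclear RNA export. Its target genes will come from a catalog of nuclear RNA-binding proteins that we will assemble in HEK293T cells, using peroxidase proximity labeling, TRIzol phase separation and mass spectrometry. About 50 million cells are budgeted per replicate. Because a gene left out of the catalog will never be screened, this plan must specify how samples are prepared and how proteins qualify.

Capture. After 1 minute of labeling, cells will be fixed with 0.1% formaldehyde (room temperature, 10 minutes) and quenched with 125 mM glycine (5 minutes). Defaulting to 254 nm UV at 400 mJ/cm² would risk omissions from the library, since it recovers much less protein in this system. That advantage of formaldehyde rests on blots, and we will not assume that it extends to every protein.

Quality control. Known binders must depend on RNase for recovery, and histone H3 and actin must show no enrichment. Both crosslinkers meet these criteria in HEK293T cells, so they offer no reason to prefer UV.

Inclusion. Proteins will be ranked by enrichment over uncrosslinked samples. Those with RNA recognition motifs will be reviewed separately, because they can be recovered without crosslinking and wrongly fail the cutoff. Annotated glycoproteins, which the separation itself enriches, will be removed at the cost of any real binders among them.

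Interpretation. Catalog membership will denote RNA association only. We will build the library from the formaldehyde list, then test direct binding of the top export regulators by UV capture against uncrosslinked cells.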